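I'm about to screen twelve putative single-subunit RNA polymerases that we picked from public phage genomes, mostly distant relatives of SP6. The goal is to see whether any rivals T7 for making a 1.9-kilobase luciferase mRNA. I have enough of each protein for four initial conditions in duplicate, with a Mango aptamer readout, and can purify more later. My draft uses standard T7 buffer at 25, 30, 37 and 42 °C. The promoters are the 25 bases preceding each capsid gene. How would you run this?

Use your four conditions for pH 6.0, 6.5, 7.5 and 8.0, all at 37 °C, and protect 6.5 if you have to cut back. Even SP6 relatives can favor mild acidity, and one that does may show just a sixth to a half of its capacity in T7 buffer. All four of your temperatures would carry that handicap. The peak can be narrow enough that both 6.0 and 7.0 look disappointing. Move a cool reaction up the list only for a phage from a cool habitat.

**Before the screen,** redesign the promoters. Your 25-base window could clip them, so derive a consensus for each genome from motifs ahead of multiple genes. Swap Tris, a weak buffer below neutrality, for 40 mM MES in the lower two conditions and HEPES in the upper two. Set the pH in warmed mixtures containing magnesium and NTPs. When protein permits, test the two buffers at an identical pH to separate their effects from acidity.

**On the day,** run T7 and blanks under every condition. Transfer equal aliquots into neutral dye buffer so that Mango is always read in the same environment. After background subtraction, an enzyme's score is its top signal divided by the top T7 signal.

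**With the next protein batch,** take modest performers through pH 6 to 9 at intervals of 0.5 before abandoning any. Add points beyond an end that gives the highest value. Optimize promoter, temperature and magnesium from there.

**To pick the winner,** transcribe the luciferase template and calculate usable yield as purified RNA mass times the full-length share on a denaturing gel. An excellent producer of short RNA can make mostly incomplete long RNA. For mRNA going into cells, also compare double-stranded RNA, including T7 at the candidate's pH.

This advice rests on little data, and your screen may reveal several acid-preferring enzymes or none.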